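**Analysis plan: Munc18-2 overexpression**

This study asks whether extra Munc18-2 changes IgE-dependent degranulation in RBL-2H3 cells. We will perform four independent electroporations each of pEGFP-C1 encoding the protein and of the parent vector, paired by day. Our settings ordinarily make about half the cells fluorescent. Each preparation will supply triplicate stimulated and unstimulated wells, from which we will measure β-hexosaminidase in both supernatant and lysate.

Both arms will receive 0.6 mg/ml G418 from hour 24 to hour 48, after drug-free recovery, making use of the vector's neomycin-resistance cassette. That short treatment can increase the expressing share to almost nine-tenths. Without it, secretion from nonexpressing neighbors would roughly halve any difference.

We will at least double the starting cells, discard dead cells after treatment and sensitize equal numbers of viable survivors. The outcome will be supernatant activity divided by combined supernatant and lysate activity. Triplicates will be averaged, and we will report the mean paired difference with its confidence interval. Spontaneous release will be reported separately for each construct.

Because the approach has limited validation, a cytometry pilot will compare live EGFP-positive fractions in treated and untreated dishes. Weak enrichment will prompt dose titration within the same interval. Immunoblots must show more fusion protein per microgram after treatment.

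We will interpret a null result only if treated controls respond to antigen, their background release is below about 3%, and a parallel Munc13-4 transfection enhances secretion.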